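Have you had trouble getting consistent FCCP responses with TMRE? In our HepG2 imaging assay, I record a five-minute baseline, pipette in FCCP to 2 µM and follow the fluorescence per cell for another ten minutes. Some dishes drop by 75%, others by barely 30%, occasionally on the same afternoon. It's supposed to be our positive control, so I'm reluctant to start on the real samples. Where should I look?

My first suspect is mixing. A small volume of FCCP in DMSO spreads unevenly, so the dose reaching your field depends on where you pipette. Make it up at 4 µM in warm imaging medium containing your usual TMRE concentration, then add a volume equal to that in the dish. Use a fresh stock aliquot and dilute it just before use.

Next, look at TMRE loading. At high concentrations the dye self-quenches, so depolarisation can initially brighten the cell and mask the drop. Try 10 to 20 nM for 30 to 45 minutes, keep it present throughout, and stagger loading so every dish gets the same time and has a flat baseline. Keep cell density and medium consistent too, especially serum or BSA, which bind FCCP and can make 2 µM marginal.

The quickest test is to take a poorly responding dish and mix it gently. A further drop points to delivery. If nothing changes, raise FCCP to 10 µM, where a drop indicates underdosing. If it still stays bright, check loading and background subtraction, since uncorrected background shrinks the percentage change.

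Run a DMSO-only dish to measure bleaching and focus drift. If FCCP remains erratic, try antimycin A plus oligomycin, each around 1 to 2 µM. Once three or four consecutive dishes reach a similar low plateau, I'd start the samples.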